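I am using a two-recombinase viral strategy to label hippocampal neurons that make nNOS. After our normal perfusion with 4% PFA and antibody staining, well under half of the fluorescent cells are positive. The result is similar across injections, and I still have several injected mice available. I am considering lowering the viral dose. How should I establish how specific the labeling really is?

Fix your next tissue briefly in 1% PFA, keeping it away from 4% at every stage. The stronger fixative probably masks nNOS epitopes, so correctly targeted neurons can look like leak. Light fixation might about double your positive fraction, whereas merely shortening a 4% post-fix may not help.

Prepare the fixative in 0.1 M phosphate buffer, pH 7.4. Decapitate under deep anesthesia and immerse hippocampal blocks at 4°C for one, two or four hours. These times are unvalidated, so select the shortest that preserves morphology and fluorescence throughout. Wash promptly, support the soft tissue in agarose and cut at about 50 µm. Because the benefit rests on little evidence and may depend on your antibody, stain 4% sections in the same batch, matching stimulation history.

Calculate 100 × double-positive somata / all reporter-positive somata for each animal. Use thin confocal planes, since neighboring pyramidal cells will now stain. Inspect processes too, as cells positive only there make your figure an underestimate. Before changing the dose, also check injected controls missing either recombinase.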